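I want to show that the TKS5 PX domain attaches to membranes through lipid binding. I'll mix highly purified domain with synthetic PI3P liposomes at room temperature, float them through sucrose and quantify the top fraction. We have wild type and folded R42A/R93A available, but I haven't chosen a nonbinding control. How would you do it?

**Best answer**

Using a mutant raises the question of what else it has lost, since an unnoticed defect can inflate the role of the intended one. One influenza polymerase mutant that cannot bind RNA caps moves unusually fast, probably partly because it also loses a host partner.

In cells, R42A/R93A misleads in that way: R42A removes lipid binding, while R93A removes MT1-MMP association and endosomal recruitment. But that confusion requires a protein partner on the membrane. Your liposomes have none, so there is no partner-driven recruitment to lose.

Use the standard double mutant. Run it beside wild type at equal protein and lipid concentrations, compare the fractions that float, and read the difference as lipid binding.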